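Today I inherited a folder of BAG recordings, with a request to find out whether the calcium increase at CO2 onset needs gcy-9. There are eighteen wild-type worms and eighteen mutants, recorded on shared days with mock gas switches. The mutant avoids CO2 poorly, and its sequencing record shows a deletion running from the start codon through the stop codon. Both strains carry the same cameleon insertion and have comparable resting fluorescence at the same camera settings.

A quick verdict could wrongly call a surviving response independent of the gene if the mutant still expressed that gene in BAG. That risk arises with regulatory alleles, even ones that disrupt behavior, and it would send me looking for a true null. This deletion runs from start to stop, however, so there is no GCY-9 protein left to make. I can use the ordinary comparison with wild type.

I will subtract background, calculate YFP/CFP, and choose an onset window from the wild-type traces. For each worm I will calculate (Rf − R0)/R0, with R0 averaged just before the gas arrives and Rf averaged over that window. The mock switches get the same treatment to show me the noise. Comparable resting fluorescence gives me no reason to repeat anything at longer exposures.

Then I will plot individual animals and estimate the genotype difference with its confidence interval. If controls respond and mutants stay at mock levels, I will report that the BAG onset response requires gcy-9. No further cross is needed.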